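PIR3.5 is supposed to tell pharmacologists how much killing by the inhibitor IPA-3 has nothing to do with its target kinase. I read that in some leukaemia cells this control is the deadlier compound, for no known reason. Sparing the kinase evidently doesn't make it harmless.

My other reading concerns permanently marking mouse neurons that respond to pain. Saline controls lack the irritant, but being held and pricked activates neurons too, so marking too early erodes the contrast. I see one pattern: removing the known active ingredient leaves a control that can still drive the readout.

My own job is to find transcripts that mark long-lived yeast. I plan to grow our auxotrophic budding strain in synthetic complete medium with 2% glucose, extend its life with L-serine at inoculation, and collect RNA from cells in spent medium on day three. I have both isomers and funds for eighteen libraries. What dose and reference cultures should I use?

I need a reference with an ordinary lifespan, and am tempted by a mimic that merely lacks the known activity. If it also moves the outcome, shared changes will vanish on subtraction. D-serine would be my PIR3.5 or saline injection, and I could lose exactly the markers common to long-lived cultures. Whether the isomers change the same transcripts is unknown, and I have no grounds to think that waiting would help, as it does with the mice.

Dose does matter. D-serine lengthens lifespan at 10–30 mM, less than L-serine, and is inactive at 5 mM. It can't meet the nutritional requirement and doesn't move pH at 10 mM, so I must check survival directly. I'll first age our strain with each isomer across 5–30 mM beside untreated cultures. If the threshold holds, I'll sequence triplicates of untreated cells and both isomers at 5 and 20 mM, comparing each with untreated and assessing stereospecificity separately at the two doses.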